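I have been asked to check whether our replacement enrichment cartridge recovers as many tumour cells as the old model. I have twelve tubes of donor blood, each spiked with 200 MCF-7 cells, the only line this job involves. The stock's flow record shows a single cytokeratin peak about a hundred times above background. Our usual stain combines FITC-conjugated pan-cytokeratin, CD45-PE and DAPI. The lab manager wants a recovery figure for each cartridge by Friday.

Could the stain hide cells from me? Direct conjugates can miss most tumour cells when cytokeratin is scarce, however many isoforms they cover. That would call for unlabelled primaries, a bright subclass-specific secondary and a CD45 antibody of another subclass. But my only targets are MCF-7 cells, and this stock is uniformly far above background. Extra brightness should make no useful difference to the count. I will use our usual one-step stain, run six tubes through each cartridge type, and report recovery as 100 × detected / 200.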